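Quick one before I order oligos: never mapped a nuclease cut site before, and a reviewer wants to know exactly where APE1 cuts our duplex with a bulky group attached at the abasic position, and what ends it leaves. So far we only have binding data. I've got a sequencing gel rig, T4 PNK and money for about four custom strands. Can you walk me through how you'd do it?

I'd run the products beside synthetic markers, then identify the ends enzymatically. Expect cleavage immediately 5′ of the abasic position, leaving a 3′ hydroxyl and a 5′ phosphate on the adducted fragment.

1. Order the modified strand (about 30 nucleotides, lesion off centre), its complement, a THF abasic control strand and the predicted upstream fragment. Reuse your binding strands if possible.

2. Label the lesion strands and marker with PNK and [γ-32P]ATP, then anneal duplexes with 1.5-fold excess complement. If you can't use radioactivity, order them with identical 5′ fluorescein labels.

3. Incubate 20 nM duplex with 0.1 to 100 nM APE1 at 37 °C for 2 to 60 minutes in HEPES pH 7.5, 50 mM KCl and 5 mM MgCl2. Also run pH 6.8 with 0.1 mM MgCl2, allowing for EDTA in your stocks. High magnesium can block incision at a peptide-adducted abasic site even with excess enzyme, and your adduct may behave similarly. Include no-enzyme controls, and stop with formamide and EDTA.

4. Run on 20% urea polyacrylamide, including a lane mixing product and marker. Map the earliest product, since APE1 can trim it further.

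5. Test purified product with terminal transferase, which extends a 3′ hydroxyl. A 3′ phosphate runs faster and shifts up after PNK treatment without ATP.

6. For the downstream end, label the strand's 3′ end and look for slower product migration after alkaline phosphatase. A fragment still carrying the adduct should also run above the THF product. Check this, because any DNA that has lost its adduct gives the same 5′-labelled product.

If you can access LC-MS, submit about 100 pmol of desalted digest. It identifies both ends, confirms the adduct survived and can replace steps 5 and 6.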